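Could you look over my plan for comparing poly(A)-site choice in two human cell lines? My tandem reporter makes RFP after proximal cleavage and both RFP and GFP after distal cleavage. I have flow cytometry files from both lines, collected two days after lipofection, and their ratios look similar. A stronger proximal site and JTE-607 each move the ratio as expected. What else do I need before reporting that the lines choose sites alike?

Calling the lines alike now could erase a real difference. Transient reporters can mask differences between lines while responding correctly to site strength and inhibitors. Integrating the same reporter can recover the difference seen in endogenous genes, so make that your priority.

1. Put the reporter, with a weak proximal and strong distal site, under doxycycline control between piggyBac repeats. Supply rtTA and a selection marker, and build a control without the proximal site.
2. Co-transfect with transposase, making three independent pools per construct per line.
3. Select for about two weeks, until an unselected, no-transposase culture no longer fluoresces on induction.
4. Induce both lines together and run flow at about 48 hours.
5. Take median log2(RFP/GFP) in RFP-positive cells and subtract that line's control value. Higher scores mean more proximal usage, and pools are your replicates.

The evidence for this effect is limited and its cause is untested, so check the direction against endogenous isoform ratios by 3′-end sequencing, including intronic sites.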